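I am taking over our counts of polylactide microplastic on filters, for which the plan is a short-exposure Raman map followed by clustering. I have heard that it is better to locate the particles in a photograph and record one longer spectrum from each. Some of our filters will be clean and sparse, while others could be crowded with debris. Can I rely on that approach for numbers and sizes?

A particle can be plainly visible in a photograph and yet be shrunken, split or absent in a fast Raman map. With polylactide, mapping alone can cost me about half the count and much of the area.

Optical targeting recovers more, but it is dependable only within limits. It undercounts touching or tiny particles, its areas are estimates, and on a crowded, dirty filter most spectra can fail to match. I will therefore load less of our dirty samples, hold the filters flat and make sure my smallest target covers more than 50 pixels.

I will outline particles in darkfield, using an adaptive threshold tuned against hand-marked images. Each will get about 20 seconds of signal near its centre and a library search, with failures reported as unidentified.

The advantage has not been consistent across labs, so I will overlay our usual map on a few uncrowded fields measured this way. If confirmed counts and outlines agree closely enough for our work, the map stays. If they do not, I will switch to optical targeting.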